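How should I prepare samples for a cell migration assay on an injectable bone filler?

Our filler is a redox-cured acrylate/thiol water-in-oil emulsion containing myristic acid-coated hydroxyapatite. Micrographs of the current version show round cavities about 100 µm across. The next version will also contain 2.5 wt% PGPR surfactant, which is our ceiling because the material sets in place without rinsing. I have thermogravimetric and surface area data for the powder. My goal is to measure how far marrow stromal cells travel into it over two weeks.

Most people would first stir the PGPR into the resin with the powder. That can prevent a stable emulsion, probably by altering how the particles are wetted. The usual fallback, adding it once all the water is in, keeps the emulsion intact but can leave sealed cavities at your dose. Your assay would then read zero because the cells had no way in.

Put the surfactant in just ahead of the last water portion. The idea is that most particles are anchored by then, and the remaining water supplies new interface for the PGPR.

1. Divide the powder's fractional mass loss at 200–600 °C by the product of 228.4 g/mol and its specific surface area. Aim for 17–38 µmol/m², using sieved particles near 50 nm.
2. Disperse initiator and 8.5 wt% powder in thin resin, around 6–7 cP, with no PGPR. Use a centrifugal mixer at 2,500 rpm for 2.5 minutes.
3. Dilute the PGPR, at 2.5 wt% of monomer, with an equal mass of thiol taken from your recipe.
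4. Measure 1% w/v calcium chloride solution to give 68% of the total volume, and split it in three.
5. Shake in two portions, one at a time, in 25-second bursts. Do this by hand, as the centrifugal mixer may not emulsify them.
6. **Add the diluted PGPR now.**
7. Shake in the third portion until uniform, and cure.

Before seeding, look for windows between cavities by electron microscopy of a fracture face. Confirm exposed mineral with alizarin red, and test viability and attachment on unwashed foam. Then seed one face and measure cell depth in cross-sections.

Expect modest interconnection at best, and treat infiltration as unproven. This timing has only qualitative support, and other labs report mixed outcomes, so compare early, intermediate and final addition at the same dose before committing two weeks of culture.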